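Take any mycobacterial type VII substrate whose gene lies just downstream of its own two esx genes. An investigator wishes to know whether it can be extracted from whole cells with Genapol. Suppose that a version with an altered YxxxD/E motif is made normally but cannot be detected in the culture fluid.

**Does that version make a safe extraction control?**

No. A motif mutation can abolish release while leaving protein extractable, as it does for one ESX-5 substrate in Mycobacterium marinum.

**What is the default instead?**

Delete the upstream pair. In that system, the protein then remains detectable only in cells.

**What should this investigator run?**

She should blot cells, supernatant and extract from intact and deletion constructs together, adding dilutions of the intact sample because her substrate is new. When only the intact construct gives an extract band at matched cellular levels, she should adopt the deletion.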